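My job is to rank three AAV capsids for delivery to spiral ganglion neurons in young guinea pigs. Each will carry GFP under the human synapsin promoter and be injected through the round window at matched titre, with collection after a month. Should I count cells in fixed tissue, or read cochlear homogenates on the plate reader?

Grinding up the organ means letting one marker vouch for the origin of the whole signal. But selectivity established in one setting may fail among different neighbours. I remember that anti-Ly6G, meant to eliminate neutrophils, also reduces eosinophils in allergic lungs, probably because they share its target.

If a capsid produced expression in inner hair cells, it would earn undeserved points, and I might choose the least selective one.

I'll count cells. The synapsin promoter allows AAV-PHP.S to label most inner hair cells in gerbils injected as newborns. Whether my capsids do so in guinea pigs needs testing. I'll start with 220 µm sections perpendicular to the modiolus, which should show hair cell rows together with their neurons, counterstain both, and rank by positive neuron density, reporting hair cell labelling alongside.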